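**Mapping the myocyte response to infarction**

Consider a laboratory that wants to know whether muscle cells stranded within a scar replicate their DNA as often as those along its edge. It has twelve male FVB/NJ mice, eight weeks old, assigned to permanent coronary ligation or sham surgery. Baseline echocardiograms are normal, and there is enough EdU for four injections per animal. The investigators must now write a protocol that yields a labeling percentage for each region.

The choice of injection days matters most. Inflammation and interstitial proliferation make the first week look attractive, but myocyte DNA synthesis crests near the end of the second. Since EdU records only replication shortly after dosing, an early schedule understates that crest roughly tenfold or more and leaves too few events to compare regions.

1. Administer 200 µg EdU intraperitoneally on days 12, 13, 14 and 15. Harvest on day 17.
2. Section five levels at 500 µm intervals from the ligature.
3. Hybridize an intronic Tnnt2 RNAscope probe to identify myocyte nuclei, then detect EdU.
4. For each region and animal, calculate 100 × double-positive nuclei / probe-positive nuclei.
5. Confirm that interstitial cells took up label and that sham myocytes are almost all negative.

Peak labeling remains sparse, at around one nucleus in 200 along the border and one in 50 within the infarct. Collecting about 25 positives per region gives 20% counting error. The timing rests on limited evidence, and any change of model calls for piloting staggered four-day windows across three weeks.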